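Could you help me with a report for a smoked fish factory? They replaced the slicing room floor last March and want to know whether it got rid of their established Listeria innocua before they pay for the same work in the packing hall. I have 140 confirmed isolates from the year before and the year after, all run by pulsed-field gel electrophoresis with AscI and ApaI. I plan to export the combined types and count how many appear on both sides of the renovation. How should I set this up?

A quick export could credit the new floor with removing a strain that is still there. Entire L. innocua clones, sometimes the dominant residents, give clear AscI bands but no usable ApaI profile, and a combined comparison may silently omit them.

Start from every isolate with an acceptable AscI lane. Cluster those lanes (Dice, UPGMA, 1.5% tolerance) and group indistinguishable patterns. Rerun each ApaI failure once from a fresh plug, beside a control known to cut with ApaI. If the control cuts and that plug digests with AscI, a second failure becomes part of the type: "AscI pattern X, ApaI non-typeable". Confirm that these isolates survive your export.

Now make the before-and-after table, make it again from AscI alone, and account for any type missing from the first version. Mark matches that depend on one enzyme, and sequence genomes from either side of March, because failing alike does not establish identity. Before advising on the packing hall, consider whether a returning strain could have come back in with the fish.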